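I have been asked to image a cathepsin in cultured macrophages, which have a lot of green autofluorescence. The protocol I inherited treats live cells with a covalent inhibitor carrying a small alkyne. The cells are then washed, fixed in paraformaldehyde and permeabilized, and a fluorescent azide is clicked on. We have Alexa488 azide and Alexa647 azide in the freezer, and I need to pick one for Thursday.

Most people would take Alexa647 to escape the green background. Is there any reason not to? I would hesitate if the inhibitor had to bind while carrying the dye. A dye that large becomes part of the ligand and can greatly weaken binding, even on an exposed linker, so potency would come before color. Here, though, the inhibitor is already covalently attached to the enzyme when the dye arrives. The dye cannot affect that earlier binding. I will use Alexa647 azide, with the usual no-alkyne control for background.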